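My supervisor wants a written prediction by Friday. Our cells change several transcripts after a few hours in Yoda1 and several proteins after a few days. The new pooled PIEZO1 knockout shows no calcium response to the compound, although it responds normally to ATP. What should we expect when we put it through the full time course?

I nearly wrote "everything disappears." However, all I know is that acute signaling is undetectable. Even a calcium-regulated protein might be reached another way during prolonged treatment.

My honest prediction has two branches. Complete loss is common, including at four days. It is also possible that transcripts will fall back while proteins recover only partway. The literature goes both ways for untested reasons, so our own experiment has to decide.

I'll propose three or more independent dose series, with knockout and scrambled cells in parallel and vehicle at every harvest. We'll genotype the pool and repeat the calcium check each passage. For each readout, I'll report R, the log fold change in knockout divided by that in controls, with its uncertainty and an experiment-matched interaction test. If a fourfold rise became twofold, R would be 0.5, and I'd assign only the lost half of the log response to PIEZO1.

I'll also budget for siRNA confirmation and validated null clones. Without clones, I couldn't distinguish off-target action from surviving functional cells.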